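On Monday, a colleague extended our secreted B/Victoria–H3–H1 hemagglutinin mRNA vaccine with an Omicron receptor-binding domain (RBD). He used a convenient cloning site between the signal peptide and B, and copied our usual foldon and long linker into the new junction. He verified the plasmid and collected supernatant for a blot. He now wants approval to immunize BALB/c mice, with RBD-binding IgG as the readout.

The construct needs reordering before immunization. Placing a domain ahead of B hemagglutinin can reduce hemagglutination inhibition titers against B and even H3, and an RBD assay would miss both losses. The repeated foldons can stay, but they and the long linkers do not prevent this penalty.

He should restore B directly after the signal peptide and attach the RBD after H1. He should then confirm full-length secretion and compare inhibition titers for all three strains with the original vaccine's. That check matters because the rule rests on one B strain.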